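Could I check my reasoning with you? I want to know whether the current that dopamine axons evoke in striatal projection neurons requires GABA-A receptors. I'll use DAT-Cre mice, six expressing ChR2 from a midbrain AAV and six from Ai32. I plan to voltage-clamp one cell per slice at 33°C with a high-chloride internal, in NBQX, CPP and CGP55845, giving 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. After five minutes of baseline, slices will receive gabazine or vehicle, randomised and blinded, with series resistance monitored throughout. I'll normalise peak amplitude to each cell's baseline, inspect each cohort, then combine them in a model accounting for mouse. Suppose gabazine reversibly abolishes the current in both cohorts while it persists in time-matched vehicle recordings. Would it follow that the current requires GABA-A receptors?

My first question is whether anything besides receptor blockade could make the current disappear. Transmission from dopamine axons runs down with repeated stimulation, and a flash every 30 seconds may not allow full recovery, so comparison with baseline alone could mislead. However, your vehicle slices share the same stimulation history and dialysis time, and the current returns on washout. Rundown would not produce that pattern, and deteriorating access is covered by the same observations and your series resistance monitoring.

Next I consider whether the cohorts are comparable. Viral and Ai32 expression may differ in strength, and Ai32 can label cells that expressed Cre only transiently. Normalisation would not necessarily remove such differences if you were comparing partial effects. But you will inspect each cohort separately, and abolition in both does not depend on matched expression. The midbrain injection also makes stray labelling of local striatal neurons an unlikely explanation. A direct photocurrent or light artefact would survive gabazine.

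Could gabazine be acting elsewhere? At usual concentrations it is selective for GABA-A receptors, and its weaker action on glycine receptors is an unconvincing explanation for complete block here. Removing tonic inhibition could alter the holding current or axonal excitability, but the former would not conceal a sizeable evoked current, and the latter would still be an effect mediated by GABA-A receptors. Your other antagonists could hide additional components, which simply means the result describes the current you have isolated. An intervening cell, or uncertainty over the transmitter, would matter if you claimed direct GABA release, but your claim is only that the receptors are required.

Yes, I think the conclusion would follow, and I would go ahead as planned. With reversible abolition in both cohorts and persistence in time-matched vehicle recordings, I would be highly confident that the evoked current requires GABA-A receptors under these recording conditions. The remaining risk of rundown or an expression artefact producing that whole pattern seems very small.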